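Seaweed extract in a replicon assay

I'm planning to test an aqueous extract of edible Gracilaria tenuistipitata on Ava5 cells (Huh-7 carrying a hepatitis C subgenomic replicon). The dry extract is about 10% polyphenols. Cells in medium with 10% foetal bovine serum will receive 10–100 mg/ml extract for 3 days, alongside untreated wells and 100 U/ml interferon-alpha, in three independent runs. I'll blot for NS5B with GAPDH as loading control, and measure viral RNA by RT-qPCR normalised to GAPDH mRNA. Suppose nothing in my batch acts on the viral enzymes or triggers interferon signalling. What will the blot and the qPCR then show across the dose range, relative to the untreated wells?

Replicon levels depend on healthy, dividing host cells, so the first question is whether they can tolerate this dose. At 10–100 mg/ml, the medium is 1–10% extract and contains roughly 1–10 mg/ml polyphenols. Many polyphenols harm cultured cells at tens to hundreds of µg/ml, and 10% serum is unlikely to bind such an excess. Seaweed salts will add osmotic stress, and being edible offers no protection here.

Normalising to GAPDH corrects for having fewer cells, but not for stressed survivors making less viral RNA and protein. Run a cell count and an ATP viability assay alongside a much lower series, roughly 10–1,000 µg/ml.

As planned, expect NS5B and viral RNA to fall below untreated levels, probably even at the lowest dose, and to fall further as the dose rises. Towards the top, cell loss will probably leave GAPDH weak and the ratios erratic or unmeasurable. The decline may resemble the interferon control, but it would reflect toxicity and would not demonstrate specific antiviral activity.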